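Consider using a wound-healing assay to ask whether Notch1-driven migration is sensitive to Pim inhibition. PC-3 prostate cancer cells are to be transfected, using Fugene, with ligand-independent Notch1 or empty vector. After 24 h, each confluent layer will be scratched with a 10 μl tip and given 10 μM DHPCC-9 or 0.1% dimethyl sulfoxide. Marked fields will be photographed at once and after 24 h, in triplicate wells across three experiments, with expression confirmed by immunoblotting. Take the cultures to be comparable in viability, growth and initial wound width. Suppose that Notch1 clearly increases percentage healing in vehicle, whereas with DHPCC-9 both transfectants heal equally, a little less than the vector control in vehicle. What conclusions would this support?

If this result misled you despite good controls, I would first suspect that extra cells had filled the scratch. That would require Notch1 to increase division appreciably within 24 hours and the drug to cancel it. Your comparable growth and viability rule against that. A floor effect also fits poorly, because drug-treated cultures still heal almost as well as the vector control.

The less visible step is what the compound acts on. It could inhibit another kinase at 10 μM, or reduce Notch1 expression after dosing. The latter would have to remove most of the active protein early in the assay, which seems unlikely and is easily checked by including treated wells in your immunoblot. Off-target activity remains possible, although Pim inhibition is the leading explanation.

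You could conclude that active Notch1 promotes PC-3 migration and that DHPCC-9 abolishes this increase while only modestly reducing basal migration. That supports a requirement for Pim activity in the Notch1-driven component, best tested as the transfection-by-drug interaction. It does not establish direct phosphorylation or place Pim upstream of Notch1. Pim knockdown or an unrelated inhibitor would strengthen the attribution.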